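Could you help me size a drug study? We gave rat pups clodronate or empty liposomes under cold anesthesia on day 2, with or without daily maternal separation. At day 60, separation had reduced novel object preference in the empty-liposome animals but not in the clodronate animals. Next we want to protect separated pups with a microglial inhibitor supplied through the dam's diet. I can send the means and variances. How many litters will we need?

First we need to know whether your next animals will have a deficit to prevent. Yours was measured after chilling, injection and exposure to liposomes, which can alter a newborn's microglia even when empty. The diet study drops all three. If separation needed one of them, the true deficit could be zero, despite the clodronate rescue. This is only a hypothesis, but your sample size depends on it.

1. Run separated and normally reared litters with four treatments each: nothing, saline, empty liposomes and clodronate.
2. At day 60, estimate separated minus normally reared preference for each treatment and sex. Compare the estimates through interaction contrasts and their confidence intervals, accounting for litter.
3. Proceed if the three controls share a deficit that depletion shrinks. Reconsider if it appears only in injected animals.
4. Base the drug study on the uninjected deficit. For 80% power at a two-sided 5% level, a two-group comparison needs about 16 × (SD/D)² litters per group. SD is the standard deviation of litter means, and D is the amount of that deficit you expect to prevent. Halving D quadruples the litters.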